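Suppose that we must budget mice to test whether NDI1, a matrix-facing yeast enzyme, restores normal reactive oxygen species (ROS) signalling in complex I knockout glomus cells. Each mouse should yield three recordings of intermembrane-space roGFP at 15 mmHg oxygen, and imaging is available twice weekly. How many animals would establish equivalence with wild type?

The calculation assumes that one readout means the same thing after the machinery behind it has changed. Yet different enzymes can deliver similar signals from different starting places, and replication cannot expose a difference that goes unmeasured.

Here both genotypes show an intermembrane rise. In the matrix, on limited evidence, hypoxia lowers ROS in wild type but raises it with NDI1, even when complex I is present. Electrons probably escape from stalled NDI1, making peroxide that spreads outward. A large cohort could thus support a false equivalence.

Base the budget on the matrix, where the replacement acts. Pilot matrix-targeted roGFP in wild-type, knockout and rescued cells. Calculate background-subtracted R = F400/F484, then ΔR as hypoxia minus baseline, reading before reoxygenation. Compare signs, and choose animal numbers from the size of ΔR and its variation between mice.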